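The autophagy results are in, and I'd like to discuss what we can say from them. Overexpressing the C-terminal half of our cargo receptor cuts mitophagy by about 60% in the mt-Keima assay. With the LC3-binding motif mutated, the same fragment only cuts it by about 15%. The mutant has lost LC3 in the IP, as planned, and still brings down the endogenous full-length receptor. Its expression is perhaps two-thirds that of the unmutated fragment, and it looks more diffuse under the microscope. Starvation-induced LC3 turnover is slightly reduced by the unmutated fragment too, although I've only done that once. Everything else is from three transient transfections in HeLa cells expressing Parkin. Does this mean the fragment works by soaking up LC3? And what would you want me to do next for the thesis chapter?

Possibly, but so far you can only say that strong inhibition depends on the LC3-binding motif. The mutant is also less abundant and differently localised, and the fragment could instead trap the endogenous receptor in LC3-dependent clusters. If it contacts the receptor at several sites, your IP could also hide the loss of one, so in that case test both fragments against each site separately.

First, compare tagged fragments at matched expression by gating in the mt-Keima assay. Then repeat the starvation experiment to three replicates, with and without bafilomycin (100 nM, two hours), since sequestration predicts a general autophagy defect.

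The most telling test is whether extra LC3 or extra full-length receptor rescues mitophagy. LC3 rescue supports soaking up, especially if an unrelated LC3-binding fragment also inhibits, while receptor rescue favours trapping. Stain for both in the clusters too. If time runs short, write it up as motif-dependent inhibition, with sequestration as one possible model.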